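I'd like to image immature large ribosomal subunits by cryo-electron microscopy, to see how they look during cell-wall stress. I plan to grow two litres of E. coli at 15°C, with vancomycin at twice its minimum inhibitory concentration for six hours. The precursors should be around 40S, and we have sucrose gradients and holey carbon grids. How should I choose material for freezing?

So far, size is your only description of the target, and selecting by size also collects anything that happens to match. Immunologists face this with gasdermin D, where the pore-forming fragment and another of almost equal mass are easily measured as one band. You could collect damaged ribosomes and present their missing pieces as steps in assembly.

Your vancomycin treatment can itself yield a 40S particle, possibly through lysis, so a peak there needn't contain precursors. Run a small trial first, adding [14C]-uridine with the drug and sampling at five minutes, one hour and six hours beside vehicle. Regard a late-only peak as possible damage. Check for unprocessed 23S rRNA and assembly factors, then wash out the drug and chase for three hours with 1000-fold unlabelled uridine. Prepare grids from matching unlabelled cultures only if the particle appears early, has those components and matures.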